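When plasmid from E. coli electroporates poorly into another bacterium, a common move is to prepare it in a methylation-deficient strain so that it escapes restriction. In the methanotroph Methylotuvimicrobium alcaliphilum, that move backfires. A plasmid that gives colonies when prepared in ordinary Dam⁺ Dcm⁺ TOP10F gives none when prepared in Dam⁻ Dcm⁻ GM272 or in C2523, which lacks Dcm but keeps Dam. Yields are low to begin with, roughly tens of colonies per microgram at best, so even a modest drop can leave plates empty. Be alert whenever you choose unmethylated DNA by default for a non-model bacterium, or lose your colonies after changing the E. coli host.

The missing methylation is the likely cause, possibly because the marks protect incoming DNA from the recipient's restriction enzymes. Alternatively, these hosts, which differ in many other genes, could simply yield poorer DNA.

Either way, prepare plasmid for this organism in TOP10F. Wash the recipient cells in autoclaved Milli-Q water, pulse with 1 µg of DNA at 1.8 kV in a 1 mm cuvette, and allow 12 hours of recovery. This procedure works with several IncP vectors of about 5 to 8 kb, and in both wild-type and laboratory-evolved cells.

Find out which host produced any preparation you inherit. Judging by genotype alone, DH10B is a reasonable substitute for TOP10F, while JM110, INV110 and BL21 are suspect. BL21 is easy to overlook because it naturally lacks Dcm.

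The effect of the source host is established for one plasmid in one recipient strain, so with other plasmids, strains or species, do not assume that either source is safe. TOP10-derived DNA is not enough in the close relative M. buryatense, where electroporating it gives no colonies.

For a new combination, prepare the same plasmid in TOP10F and in the methylation-deficient host you are considering. Electroporate 1 µg of each side by side, three times, with a no-DNA control and all the cells plated. Use the host that consistently gives more colonies.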